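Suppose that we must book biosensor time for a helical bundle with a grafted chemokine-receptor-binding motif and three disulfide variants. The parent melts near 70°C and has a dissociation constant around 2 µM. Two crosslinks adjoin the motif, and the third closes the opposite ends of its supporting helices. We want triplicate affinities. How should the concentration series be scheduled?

Reusing the parent's series for the remote variant would assume that a folded scaffold is already fully functional. Quality checks overpromise when activity needs more than they measure: zinc-finger proteins often give correct blot bands yet reveal no DNA-binding preference.

Here, stability may hide poor motif positioning. If the crosslink corrects it, a micromolar series could sit near saturation and obscure the best binder.

A distant scaffold disulfide can tighten binding more than tenfold and surpass adjacent ones, probably by realigning helices, although evidence is sparse. Keep all three locations and book two sessions. First scout every protein from 5 nM to 50 µM. Then run triplicate twofold series centred on each estimate, allowing extra time for slow dissociation.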